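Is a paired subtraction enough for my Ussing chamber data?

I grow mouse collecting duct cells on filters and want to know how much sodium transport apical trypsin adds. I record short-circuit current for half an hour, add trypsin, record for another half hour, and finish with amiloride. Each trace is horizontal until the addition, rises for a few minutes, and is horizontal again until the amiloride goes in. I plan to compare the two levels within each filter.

Best answer: Yes, comparing those levels is sound.

You would need more if the current climbed on its own or sagged after peaking. Both can happen when native connecting tubules and collecting ducts are patched and exposed to trypsin. The answer then depends on how long you wait, so you have to read at a set early time and subtract the change in mock-treated cells. Your traces are horizontal for long stretches on both sides of the rise, which leaves neither drift nor decay to correct.

For each filter, average the last five minutes before trypsin and the last five minutes before amiloride. Subtract the current remaining in amiloride from both averages to estimate the ENaC component. The difference between them is the added current, and their quotient is the fold activation. Express the currents per square centimeter, plot the paired values, and give the mean increase with a confidence interval across independent cultures. Call this trypsin-activatable current, since the measurement does not count the channels that were cleaved.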